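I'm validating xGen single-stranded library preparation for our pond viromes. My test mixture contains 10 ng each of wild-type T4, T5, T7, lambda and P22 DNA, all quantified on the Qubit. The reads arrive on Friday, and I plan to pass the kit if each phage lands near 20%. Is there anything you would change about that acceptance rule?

Change the targets to about 43% for T4 and 14% for each other phage. T4's cytosines are hydroxymethylated and glucosylated, and Qubit seems to register only around a third of such DNA. Your 10 ng is probably nearer 30 ng, giving 30/70 of the pool. Your ligation chemistry retains it reasonably well, whereas multiple displacement amplification would nearly erase it. A 20% rule could therefore fail a good kit.

The factor is provisional and may overpredict reads. Check it by dividing clean T4's absorbance-to-Qubit concentration ratio by the other stocks' typical ratio.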